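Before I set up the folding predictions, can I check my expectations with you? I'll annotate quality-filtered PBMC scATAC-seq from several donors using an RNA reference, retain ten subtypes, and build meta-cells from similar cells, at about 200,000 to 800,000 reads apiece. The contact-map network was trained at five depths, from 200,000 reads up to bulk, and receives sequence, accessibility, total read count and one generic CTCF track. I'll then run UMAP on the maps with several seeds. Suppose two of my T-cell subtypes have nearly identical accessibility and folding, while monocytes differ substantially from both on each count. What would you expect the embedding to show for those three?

The network sees the same sequence and CTCF track for every meta-cell, so differences between its maps have to come from accessibility and read count. UMAP then places each map near those most like it, which means the picture depends on whether biological differences outweigh sampling noise.

That makes me think about depth, since a sparse profile could give a blurrier map and group with other sparse profiles. For depth to reorganize these three populations, though, its effect would have to rival the difference between monocytes and T cells. Your meta-cells span only about fourfold, they all fall within the training range, and the network is told the read count, so it is equipped to compensate. A faint depth gradient within a cluster is possible, but I wouldn't expect it to override a substantial lineage difference.

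So I'd expect the monocytes to form their own clearly separated group, and the two T-cell subtypes to sit together, largely intermixed or as adjoining parts of one cloud. Their inputs are nearly identical, so the network has little basis for giving them different maps. That overlap would be the correct result, given that their real folding is nearly identical too, and it is compatible with their having distinct RNA-based labels.

Across seeds, the orientation, cluster shapes and size of the gap will change, but the T cells should stay together and the monocytes apart.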